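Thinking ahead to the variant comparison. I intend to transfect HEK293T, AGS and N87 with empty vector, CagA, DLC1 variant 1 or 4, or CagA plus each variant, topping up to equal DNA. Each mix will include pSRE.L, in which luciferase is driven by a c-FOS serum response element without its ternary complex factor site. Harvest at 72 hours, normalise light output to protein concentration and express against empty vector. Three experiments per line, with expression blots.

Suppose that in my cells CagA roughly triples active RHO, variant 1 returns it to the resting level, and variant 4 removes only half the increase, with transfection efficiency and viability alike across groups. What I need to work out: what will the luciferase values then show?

Let's follow the signal. Active RHO polymerises actin, which frees MRTF to activate SRF and drive luciferase. Could CagA get there another way? It does stimulate ERK, but ERK acts on this element mainly through the ternary complex factor, whose site we have removed. RAC and CDC42 can also feed MRTF, but they would have to supply much of the induction to obscure a threefold RHO change, and nothing here suggests that.

Next we consider timing. Firefly luciferase turns over within hours, so at 72 hours we read recent activity. With transfection and viability alike, normalising to protein is reasonable. Serum may raise the baseline and compress the fold changes, but it should preserve their order.

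So we expect CagA alone to give the most light, CagA plus variant 4 an intermediate amount, and CagA plus variant 1 about the empty-vector level. If the response is roughly proportional, that is 3, 2 and 1, with the exact values varying between lines. Either variant alone should sit at or below baseline, with variant 1 probably lower. We then use the blots to judge whether variant 1 is more effective per molecule or simply more abundant.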